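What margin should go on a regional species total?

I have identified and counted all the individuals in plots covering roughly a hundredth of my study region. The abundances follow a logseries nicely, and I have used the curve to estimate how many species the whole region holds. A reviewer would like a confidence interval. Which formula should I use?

The usual choice, Fisher's variance, levels off at α ln 2 and ignores how little you sampled. At your coverage, the real standard error is about three to five times larger, even with a true logseries.

Recompute it from your s species, n individuals, sampled area a, regional area A, fitted diversity α and estimated total S. Set ω = aα/n, U = S − s, x = a/(a + ω) and X = A/(A + ω). Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Report S ± 1.96√Var(S), conditional on the logseries holding regionally.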